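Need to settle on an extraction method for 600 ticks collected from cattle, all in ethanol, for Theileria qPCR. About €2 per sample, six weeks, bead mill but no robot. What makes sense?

I'd use bead milling, proteinase K and a magnetic bead kit, done by hand in deep-well plates. Cattle ticks are full of blood, and beads remove inhibitors well without clogging. You need only a plate magnet and a multichannel, and 600 ticks is seven plates with controls, or about two weeks including dissection. Generic kits can fit €2, but get a quote that includes plastics.

- Identify the ticks, record engorgement, rinse them and dry off the ethanol.
- Halve each lengthwise with a clean blade and keep one half as backup. For engorged females, use the front portion with the salivary glands, keeping to about 20 mg.
- Mill with two 3 mm steel beads at 25 to 30 Hz for two runs of two minutes.
- Digest in 180 µl lysis buffer with 20 µl proteinase K at 56 °C overnight, then spin and transfer the supernatant.
- Bind and wash as directed, adding a wash if the beads stay brown, and elute in 80 to 100 µl. Use 2 µl per 25 µl qPCR.

Include a couple of blanks per plate and spike an internal control into the lysis buffer. Try 48 ticks first, from flat to the bloodiest, and run them neat and at 1:10. A control shift well short of 3.3 cycles means inhibition. Even flat ticks taken off hosts can give extracts that block one target outright while another amplifies. This varies between labs and may not apply to your assay, so check by spiking Theileria control into reactions with the negative extracts, alongside spiked water. If any fail, reduce the template until none do.

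If you can't get a magnet, unbranded silica columns usually fit the budget and are manageable at 48 a day. Salting out is the best choice if money gets tighter, though more extracts will need diluting. I'd keep Chelex or HotSHOT for questing ticks, as they cope poorly with blood.

Bear in mind that a positive fed tick may only reflect the cow's blood. Record which animal each came from, and if you only need herd-level detection, pool up to five lysates by animal and species. Evidence of infection in the vector is better sought in questing ticks.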